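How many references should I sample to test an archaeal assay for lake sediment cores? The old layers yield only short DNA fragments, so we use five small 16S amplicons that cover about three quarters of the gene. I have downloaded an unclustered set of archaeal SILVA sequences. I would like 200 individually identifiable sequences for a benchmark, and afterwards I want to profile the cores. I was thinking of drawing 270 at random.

That draw assumes three quarters coverage makes three quarters of the entries unique. In an unclustered database, one close neighbour differing only at unread bases is enough to destroy uniqueness. As a rough guide, six regions covering 80% of the gene resolve only about two fifths of Greengenes entries, against a fifth for V4. That guide rests on one panel and one database, so count the rate for your archaea.

1. Fix your rules for duplicates and ambiguous bases. For example, expand entries with up to three ambiguous bases, discard those with more, and keep distinct sequences.
2. Run in silico PCR on the whole reference, allowing about two mismatches per primer. Keep only the bases your reads cover, excluding primers.
3. Group entries that match across all five regions, treating failure to amplify as a separate state.
4. Calculate p, the fraction of all entries that amplify and are alone in their group. This number matters most. Recalculate it as you add regions to see what each contributes.
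5. For a 99% chance of 200 unique entries, draw the smallest N satisfying Np − 2.33√(Np(1−p)) ≥ 200. If p were 0.39, you would need about 585, and if it were 0.30, about 770. The formula covers sampling variation, so lower p if you are guessing it.
6. Check the drawn entries for uniqueness against the whole reference, and compare the yield with Np.

For the cores, assign reads to regions by primer and fit one abundance vector to all regions by maximum likelihood. Report indistinguishable sequences as groups. On a mock community, check precision, recall and each organism's ambiguity, exp(−Σ q ln q), where q denotes the normalised frequencies of its candidate sequences. Ambiguity can fall enormously and still leave many candidates, so a large drop does not establish uniqueness.

All this concerns exact sequences. If you only need genera, one region is often enough.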